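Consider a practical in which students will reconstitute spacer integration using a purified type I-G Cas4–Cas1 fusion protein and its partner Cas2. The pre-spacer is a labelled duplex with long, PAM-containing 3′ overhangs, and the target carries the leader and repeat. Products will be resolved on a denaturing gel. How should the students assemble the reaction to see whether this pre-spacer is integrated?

Assemble it in the usual way, with the proteins together. Order of addition matters with separately purified type V-A proteins from Francisella novicida, where Cas1 stops Cas4 from cutting long overhangs and Cas4 must be given time alone. The enzyme here, however, is a type I-G fusion, which processes pre-spacers with its Cas4 and Cas1 parts joined. It needs no Cas4-only step.

Combine the fusion, Cas2, pre-spacer and target in the enzyme's normal buffer. Incubate, stop with EDTA and proteinase K, and score integration bands against a no-protein lane.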